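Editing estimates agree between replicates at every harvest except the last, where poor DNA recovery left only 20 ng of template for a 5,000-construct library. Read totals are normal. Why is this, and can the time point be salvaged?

You sampled too few genomes. Assuming diploid human cells with one construct each, 20 ng is about 3,000 cells, or 0.6 template molecules per construct. Over half the constructs will be absent, and most others will rest on one or two molecules, so their editing estimates jump towards 0% or 100%. PCR copies those few molecules into a normal number of reads, which hides the bottleneck.

The time point is salvageable per construct only if you have more material. Re-extract any spare pellet, frozen cells or retained lysate, and try eluting the original columns again with warm buffer. Deeper sequencing, reamplifying the PCR product or whole-genome amplification can't restore missing molecules.

Otherwise, pool constructs into large, predefined groups and report their average editing, with uncertainty based on template numbers. Use the previous harvest for individual estimates, labelled as such. It's a reasonable stand-in if editing had plateaued and the edits weren't under selection. If the final point is essential, repeat it.

Next time, aim for 500 cells per construct, which is 2.5 million cells or about 17 µg of DNA per replicate. Amplify all of it, at around 1 to 2 µg per 50 µl reaction, and pool the products. Harvest twice that many cells to allow for losses, freeze a backup pellet, and quantify by Qubit before discarding the culture.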